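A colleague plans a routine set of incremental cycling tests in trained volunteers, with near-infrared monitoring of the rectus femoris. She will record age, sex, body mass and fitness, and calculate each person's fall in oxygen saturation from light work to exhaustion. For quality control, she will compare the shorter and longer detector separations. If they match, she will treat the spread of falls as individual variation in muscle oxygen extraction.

The exercise protocol is sound, but the list of measurements lacks the one her interpretation depends on, which is fat thickness under the probe. Recruiting trained people does not remove the need. Even in lean athletes, this test yields smaller falls where the fat is thicker, and it does so although separations of 1.5–2.0 and 2.5–3.0 cm agree. Her quality check would pass any bias that the separations have in common.

She should add a caliper reading at the probe position for each volunteer, then plot the individual falls against it. Her records of sex and fitness will let her compare similar people, which matters because either could contribute real differences in desaturation. If the plot trends downward, matching or adjusting for thickness is the first remedy to try, followed by a look at how much of the spread is left. If it is level, she should be reassured only when the confidence interval is narrow.

My recommendation is to proceed once the thickness measurement and the plot are written into the plan.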